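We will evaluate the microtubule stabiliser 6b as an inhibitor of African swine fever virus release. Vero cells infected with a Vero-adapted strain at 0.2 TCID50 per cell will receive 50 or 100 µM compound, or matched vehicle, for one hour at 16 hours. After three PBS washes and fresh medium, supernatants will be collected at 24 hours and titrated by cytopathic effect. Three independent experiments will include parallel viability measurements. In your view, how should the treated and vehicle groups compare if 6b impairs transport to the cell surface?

African swine fever virus assembles in perinuclear factories and travels along microtubules to the plasma membrane. By 16 hours, entry and much of genome replication have occurred in the initially infected cells, and progeny are being exported. The washes remove virus already released, so the 24-hour supernatant mainly measures export over the following seven hours. Secondary infections should contribute little in that interval.

One concern is that titration counts infectious virus, so normal numbers of defective particles could resemble reduced release. A tenfold fall would require about 90% of the released particles to lose infectivity. That is unlikely after a brief, late exposure to a compound directed at tubulin, particularly as free compound is washed away before the measured virions emerge. Washing and serial dilution also make interference with the titration cells unlikely, while the viability measurements address loss of producer cells.

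A more relevant limit is recovery after washout. If transport resumed immediately, losing one hour would barely affect the harvest. A twofold fall requires roughly half of the collection period's export to be lost. Microtubule stabilisers can remain bound within cells after rinsing, and a reorganised network can take hours to recover, so a lasting effect is plausible after these high concentrations, although its duration for 6b is not given. This chiefly limits the size of the effect and the meaning of a negative result.

If 6b impairs transport, treated supernatants should have lower infectious titres than vehicle supernatants at comparable viability, with a larger fall at 100 µM unless the effect is already saturated at 50 µM. Preserved cell-associated titres would support retention rather than reduced production. Equal supernatant titres would call for keeping the compound present through collection before rejecting an effect on transport.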